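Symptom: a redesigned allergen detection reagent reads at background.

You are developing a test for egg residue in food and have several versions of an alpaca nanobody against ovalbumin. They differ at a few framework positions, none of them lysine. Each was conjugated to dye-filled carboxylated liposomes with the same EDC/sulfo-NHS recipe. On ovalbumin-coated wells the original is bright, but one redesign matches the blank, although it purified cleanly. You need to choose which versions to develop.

Keep that nanobody for now. A shared recipe and shared lysines do not guarantee comparable conjugates. Other substitutions, perhaps especially those involving arginine, probably affect lysine reactivity or the way a protein meets the negative membrane. A good binder could therefore attach sparsely or with its binding loops hidden, and adding more may not help.

Begin by examining the existing conjugates. Compare size and zeta potential before and after coupling, quantify bound protein, and try capture with a polyclonal antibody against the nanobody. Poor capture points to low loading. Good capture leaves either misorientation or true loss of binding.

Then make the decisive change, which is to attach every version through one site.

1. Put an identical Avi-tag on the C-terminus of each nanobody, including the original, away from the binding loops.
2. Incubate 100 µM protein with BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate at 30 °C for two hours. Remove free biotin thoroughly.
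3. Boil and cool a sample, add threefold excess neutravidin, and look for a nearly complete shift on SDS-PAGE.
4. Prepare and purify one lot of neutravidin liposomes, then preincubate a portion with each nanobody.
5. Titrate from about 1–4 nM protein at 1 µM total lipid. Excess can depress the signal, so compare equal molar loadings no higher than the peak.
6. Run each version on blocker-only wells, because stickiness can change too.

If retagging is impossible, try two to five equivalents of NHS-biotin. Labeling remains random, signals may be weak, and a large excess can destroy binding, so confirm differences by SPR or BLI with uncoupled nanobody.

Evidence for this failure comes from one protein family, and its mechanism and frequency are unsettled. Until you have retested, record only that the conjugate showed no detectable binding. Even oriented liposomes measure avidity rather than affinity.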